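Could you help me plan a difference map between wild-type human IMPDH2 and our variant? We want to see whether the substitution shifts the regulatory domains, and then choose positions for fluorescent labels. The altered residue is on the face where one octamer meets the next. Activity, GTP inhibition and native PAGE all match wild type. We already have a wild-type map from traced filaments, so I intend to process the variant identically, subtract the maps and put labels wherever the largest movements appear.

Your label choices depend on comparing equivalent assemblies, so first find out what the variant forms. With a change on the stacking face, it could be mostly free octamers despite those normal assays. Octamers can work without stacking, and a gel does not report filament length in ice. Tracing would then select a small minority, or junk, and you would design labels from that.

1. Examine the site in the filament model, including backbone contacts and any reorientation on assembly.

2. Run thermal unfolding on both proteins, plus a nonpolymerizing control if available. Subtract the wild-type melting temperature from the variant's. A clearly negative ΔTm is a further warning, although domain destabilization can also explain it.

3. Make free octamers your first target. Use a blob picker matched to their dimensions and a box about 1.5–2 times their longest axis. Run a larger pick for stacked pairs, with no helical symmetry in either job.

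4. Review the micrographs and reference-free classes, adding tracing only where filaments are visible. Freeze fresh wild type in identical buffer at identical concentration. If the variant alone lacks filaments, use mass photometry or a concentration series to help distinguish weak association from grid damage.

5. Test solubility with each nucleotide condition, then screen each one independently. Assembly in one does not establish assembly in another.

6. Subtract maps only after matching ligand and assembly state. If the variant is free, seek free wild-type octamers for comparison. Otherwise, a difference could reflect lost neighbors as well as the substitution itself. Choose label sites from movements that survive the matched comparison.

The variant may well retain filaments. Support for this precaution comes from limited imaging of another enzyme, so let your own screen decide before you order labeling constructs.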